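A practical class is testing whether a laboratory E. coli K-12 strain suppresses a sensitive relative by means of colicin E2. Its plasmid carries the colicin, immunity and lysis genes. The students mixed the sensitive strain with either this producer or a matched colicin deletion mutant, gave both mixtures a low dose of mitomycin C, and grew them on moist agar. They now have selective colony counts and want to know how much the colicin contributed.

**1. When can an induced co-culture miss a working bacteriocin?**

It can do so when the protein is made but stays inside the producer. This is the likely difficulty with syringacin M of Pseudomonas syringae, which has no known dedicated lysis gene. There, raising transcription is insufficient, and an established mixture needs to be dried to free the protein, then allowed to regrow before counting.

**2. Does the class face that difficulty?**

No. Its plasmid includes a lysis gene, which is expressed with the colicin during the SOS response. Mitomycin C therefore triggers both synthesis and release. The moist plates are suitable, and drying would only add another cause of death.

**3. How should the students analyse their counts?**

They should proceed as usual, calculating log10(sensitive CFU with mutant / sensitive CFU with producer) for each replicate and reporting the mean and its uncertainty. A value of 1 means tenfold suppression, while zero means no detectable effect. Because both mixtures received mitomycin C, the comparison accounts for the drug's direct harm to the sensitive strain.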